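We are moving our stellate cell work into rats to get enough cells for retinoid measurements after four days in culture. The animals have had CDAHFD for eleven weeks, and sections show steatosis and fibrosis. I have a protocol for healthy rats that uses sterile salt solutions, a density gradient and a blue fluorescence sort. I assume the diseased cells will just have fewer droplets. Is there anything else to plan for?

Plan for bacteria arriving inside the liver. In mice, this diet can spoil preparation after preparation despite sound asepsis, probably through translocation from the gut. Whether rats behave alike needs its own check.

Take one diet rat and one chow rat. Leave the EGTA plain, then supplement digestion, wash, gradient, staining and sort solutions with gentamicin at 70 µg/mL, penicillin at 200 U/mL and streptomycin at 200 µg/mL. Waiting until plating leaves bacteria unchecked for hours. Retain antibiotics in the medium and examine both cultures daily beside a well of buffer. Bacteria in the diet culture alone point to the organ. Clean treated wells do not prove it was sterile, so compare the livers by 16S qPCR too.

Do not assume droplet loss, either. The fibrotic mouse livers yield delicate, swollen cells full of green-autofluorescent droplets, which could skew your retinoid results if mixed in unnoticed. Look for them at 488 nm against chow and sort them gently. Their stellate identity is provisional, so stain desmin together with rat macrophage markers.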